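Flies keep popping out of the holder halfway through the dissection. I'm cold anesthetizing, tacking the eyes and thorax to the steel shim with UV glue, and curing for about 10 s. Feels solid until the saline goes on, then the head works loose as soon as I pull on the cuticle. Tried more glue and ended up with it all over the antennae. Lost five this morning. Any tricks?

My best bet is that saline is creeping under glue that never bonded properly, usually because cold flies and shims collect condensation. More glue won't help. In order, I'd try these:

1. Get everything dry and clean. Scrape off old glue, lightly roughen the shim, wipe with ethanol and let it dry. Chill flies in a dry tube and wick off any moisture before gluing.
2. Cure more thoroughly. Try 20 to 30 s total, in short bursts from both sides, since the shim shadows the joint. Check the lamp's battery and the glue's age.
3. Support the head capsule. Use a minutien pin to run a thin seam along the rear eye margins and adjacent cuticle, and bridge head to thorax. Cure each dab immediately so it can't wick toward the antennae.
4. Pull less. Cut all sides of the window with a fresh 30G needle or sharpened tungsten, then peel the flap sideways.

Before using another fly, cure a dot on a dry, room-temperature shim and another under your usual cold conditions, soak both for ten minutes, and push them with forceps. If only the cold one lifts, it's condensation. If they're soft underneath, it's the cure. If both are hard but lift from clean steel, try fresh glue or switch to low-melting wax.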